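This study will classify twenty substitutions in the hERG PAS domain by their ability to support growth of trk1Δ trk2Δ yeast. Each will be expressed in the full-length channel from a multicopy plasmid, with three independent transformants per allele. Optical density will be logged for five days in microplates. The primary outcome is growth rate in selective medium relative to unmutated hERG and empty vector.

Selective KCl will be fixed just below the empty-vector growth threshold, provisionally at 7.5 mM. The customary 1 mM would make every allele appear inactive, because hERG lowers the potassium requirement only modestly and rescues at about 5–10 mM. Since that range has not held uniformly across laboratories, we will first titrate both controls from 0 to 100 mM in the assay medium. We will adopt the concentration that reproducibly maximises their difference in slope of ln(blank-corrected OD) against time, provided that empty vector shows almost no growth.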